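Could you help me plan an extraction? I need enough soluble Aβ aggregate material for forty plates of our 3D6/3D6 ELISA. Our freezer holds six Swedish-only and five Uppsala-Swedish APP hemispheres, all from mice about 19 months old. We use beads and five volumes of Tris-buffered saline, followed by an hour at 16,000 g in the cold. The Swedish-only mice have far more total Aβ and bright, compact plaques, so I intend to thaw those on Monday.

Going by total Aβ could cost you the richer source. Compact cores mostly pellet at 16,000 g, whereas the diffuse Uppsala-Swedish deposits probably shed fragments that stay suspended and give signal.

Start with Uppsala-Swedish, but pilot both lines because the evidence is slim. Compare supernatant volume multiplied by the dilution factor that reaches your target signal. Also spin a portion of each at 100,000 g, where the order may flip because Uppsala-Swedish appears poorer in small oligomers. If much of the signal sediments, mix your 16,000 g stock while dispensing and do not clarify it further.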